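An enzymologist would expect glutathione transferases to perform best with glutathione. On one fluorescent ester, some fungal forms do, but others become undetectable, probably because the two molecules compete for overlapping sites. A screen that always includes it discards usable enzymes. Any condition imposed on a varied group can make its misfits look inherently poor.

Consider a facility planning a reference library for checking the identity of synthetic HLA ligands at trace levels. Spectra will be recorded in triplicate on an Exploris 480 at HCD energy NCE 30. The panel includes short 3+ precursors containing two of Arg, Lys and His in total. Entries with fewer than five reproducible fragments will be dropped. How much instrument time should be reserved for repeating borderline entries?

Here too, a mixed collection must qualify under one inherited condition, and repetition will only reproduce any handicap. The precursors are the enzymes, and the energy is the glutathione. Useful 3+ entries risk being rejected as poor fragmenters.

Finding the vulnerable ones takes a fact about peptides: they are mainly those with more charges than basic side chains. The extra proton probably lets the backbone break easily. Their optimum can be near 16, ten units under that of the same peptide at 2+. One might expect five fragments to demand something in the twenties, but several can be strong in the mid-teens, and more energy can destroy the long ones.

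Spend the time on infusion first. Step each precursor from NCE 4 to 42 by twos, rank fragments of at least three residues, and record its library spectrum where the fifth is most intense.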